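Staining the nerves on fly flight muscles is meant to reveal their decline with age. The usual stain, however, labels nerve membrane whether or not it bears intact synapses. Branches can hold their length, or grow, while their synaptic proteins disappear.

A bead assay is meant to count DNA loaded into the protein ring cohesin, by keeping whatever survives cold salt washes. An unfinished intermediate survives them too, inflating the count. Both methods score something that can exist without the outcome of interest.

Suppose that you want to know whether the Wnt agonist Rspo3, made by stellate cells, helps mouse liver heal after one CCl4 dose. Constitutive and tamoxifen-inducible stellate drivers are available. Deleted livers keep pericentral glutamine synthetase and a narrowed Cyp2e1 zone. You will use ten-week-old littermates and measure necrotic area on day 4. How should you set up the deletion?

Here too, a visible sign invites you to assume an outcome that needs further steps.

| Case | What is seen | What is also required |
|---|---|---|
| Fly | Nerve branches | Maintained synapses |
| Cohesin | Retained DNA | Entry into the main ring |
| Liver | Pericentral markers | Enough CCl4 activation to kill cells |

Stellate Rspo3 deletion reduces necrosis, mainly in the midzone, so a small day 4 lesion could be misread as superior healing. The analogy cannot supply the size of the effect. Prior endothelial Wls deletion can prevent detectable injury despite residual Cyp2e1, whereas endothelial Rspo3 deletion leaves injury unchanged. Each genotype needs its own measurement.

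A better readout solves the fly and cohesin problems, but cannot equalize two wounds. You must also control the timing:

- Choose the inducible driver, give CCl4 on day 0, and then give tamoxifen on three consecutive days.
- Verify prompt deletion, since this schedule is borrowed from endothelium.
- Treat Cre-only controls identically, and include both genotypes without CCl4.
- Compare healing only if day 2 ALT/AST and necrosis are similar.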